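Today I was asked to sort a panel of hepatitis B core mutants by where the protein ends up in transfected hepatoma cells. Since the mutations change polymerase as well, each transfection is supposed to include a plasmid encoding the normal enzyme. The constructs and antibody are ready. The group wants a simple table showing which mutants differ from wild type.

A rushed table could be wrong in both directions. If I pour in polymerase plasmid, it may hold core in the cytoplasm, and I will list a mildly nuclear mutant as unchanged. If I assume normal core is always cytoplasmic, I may credit a mutation with nuclear staining that wild type also shows early or at low levels.

For the first risk, I need the polymerase plasmid to weigh less than a fifth of the core plasmid. One part to seven will do, kept identical across the panel. The size of the bias isn't known, so I'll titrate downward to zero against a constant amount of a nuclear mutant, with empty vector making up the difference. I'll also run every mutant alone and trust shifts that point the same way in both conditions.

For the second, I need my own picture of wild type over a few doses and harvest times. Each table entry will then rest on coded counts against a control with the same dose, timing and antibody, plus a blot showing that the two express comparably.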